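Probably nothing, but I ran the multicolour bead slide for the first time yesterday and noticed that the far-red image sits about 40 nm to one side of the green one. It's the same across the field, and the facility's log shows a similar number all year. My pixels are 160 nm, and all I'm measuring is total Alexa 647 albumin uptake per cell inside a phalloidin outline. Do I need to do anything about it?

No, you can leave it alone. A 40 nm shift is a quarter of a pixel and tiny compared with a cell, so it will have a negligible effect on the total signal inside your outline. A small, stable offset like this is normal between colour channels.

Note the value with your imaging settings and carry on. It would only be worth correcting if you later measured subpixel distances or fine colocalization between channels.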